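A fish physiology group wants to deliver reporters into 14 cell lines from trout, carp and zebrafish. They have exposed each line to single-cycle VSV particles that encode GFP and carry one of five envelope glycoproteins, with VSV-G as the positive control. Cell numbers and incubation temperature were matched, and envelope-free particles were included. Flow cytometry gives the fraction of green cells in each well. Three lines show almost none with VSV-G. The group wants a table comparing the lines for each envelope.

Keep every line in which any envelope reproducibly exceeds background, even if VSV-G fails. The reason follows from how a cell turns green.

A particle must enter, and its core must then express GFP. For envelope e in line c, the mean number of successful events per cell is approximately

m = v × k(e) × E(e,c) × C(c) + m_background,

where v is stock volume, k is stock potency at a fixed cell number, E is entry efficiency and C is support for the core.

A missing VSV-G signal means that either E(G,c) or C(c) is small. All the envelopes share C(c), so a clear signal from any of them shows that the core works and points to poor VSV-G entry. Dividing by VSV-G cancels C but leaves E(G,c) in the denominator. If that term is twentyfold lower in one line, all its scores rise twentyfold.

The procedure follows:

1. Test all five envelopes on all 14 lines. With few test envelopes, add a broadly active control that uses another receptor.
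2. Set each line's threshold from replicate wells of dose-matched envelope-free particles.
3. Retain lines with any reproducible positive. Call the rest unresolved, since separating E from C there requires an independent entry assay.
4. Convert the green fraction p. Randomly distributed events leave a fraction exp(−m) of cells dark, so m = −ln(1 − p). Repeat saturated wells at tenfold dilutions.
5. Calculate T = (m − m_background)/v, then log10(T_line/T_reference), using the same stock on a fixed susceptible line. This cancels k, although the score still contains both E and C. Give VSV-G its own column.
6. Reread negatives later, for example at 72 hours, and report those remaining as upper bounds. Confirm a lone positive envelope by antibody blocking or receptor knockdown.

The score is a suggested convention. Evidence for such entry blocks is limited, indirect and drawn from replicating VSV, so check important cases with an entry assay.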